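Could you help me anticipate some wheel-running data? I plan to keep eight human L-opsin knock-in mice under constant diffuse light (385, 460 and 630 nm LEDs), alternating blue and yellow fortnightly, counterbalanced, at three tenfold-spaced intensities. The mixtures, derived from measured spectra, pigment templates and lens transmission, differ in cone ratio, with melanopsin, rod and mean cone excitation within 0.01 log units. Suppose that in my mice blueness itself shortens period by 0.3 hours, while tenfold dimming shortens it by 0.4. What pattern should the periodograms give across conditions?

The figure to check is the 0.01 log unit match, because a blue mixture that was slightly dimmer for melanopsin or rods would shorten period without any colour signal. At 0.4 hours per log unit, however, that residual is worth about 0.004 hours, or 14 seconds. To imitate your 0.3-hour effect, the mismatch would have to reach 0.75 log units, nearly sixfold. Ordinary errors in pigment templates or lens transmission are very unlikely to be that large, so the comparison should reflect colour.

Expect each mouse to free-run, with a dominant periodogram peak that usually lies beyond 24 hours in bright constant light. The peak should move to shorter periods both with dimming and under blue. Taking the brightest yellow condition as your reference, yellow should be 0.4 hours shorter at the middle intensity and 0.8 hours shorter at the lowest. Blue should be 0.3, 0.7 and 1.1 hours shorter at the high, middle and low intensities. If bright yellow gave 25.0 hours, for example, the yellow series would be 25.0, 24.6 and 24.2, and the blue series 24.7, 24.3 and 23.9.

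Plotted against log intensity, these form two parallel lines, with effects of colour and intensity and no interaction under your assumptions. Individual peaks will scatter, but 0.3 hours a day accumulates to about four hours of drift over a fortnight, so the paired difference should be visible.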